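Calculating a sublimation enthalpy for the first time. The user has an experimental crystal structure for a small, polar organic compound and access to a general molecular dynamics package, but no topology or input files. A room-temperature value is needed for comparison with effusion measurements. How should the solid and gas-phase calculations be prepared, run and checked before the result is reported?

Simulate the crystal and one isolated molecule at 298 K with identical parameters. The sublimation enthalpy is the mean gas potential energy minus the mean crystal potential energy per molecule, plus RT (2.48 kJ/mol).

Generate a GAFF2 topology with AM1-BCC or RESP charges using AmberTools. Complete the unit cell, resolve disorder, check hydrogens and match atom order. Replicate to at least 3 nm each way, minimize, warm gradually and equilibrate for 2 ns. Collect 10 ns of flexible-cell NPT with PME, a 1.2 nm cutoff, dispersion correction, constrained bonds to hydrogen and 1 fs steps.

Run the gas molecule for 50 to 100 ns without periodicity, cutoffs or dispersion correction, keeping the same constraints and timestep. Use a Langevin thermostat for proper thermalization, and start from several conformers, since internal hydrogen bonds can trap it.

Before reporting, confirm that cell lengths stay within about 3 to 5% of experiment, hydrogen bonds survive, and block-averaged errors are below 0.5 kJ/mol. Inspect the packing in the trajectory too, since a crystal can minimize well, turn amorphous and still give a plausible enthalpy. Correct the effusion value to 298 K using the gas and solid heat capacities, and confirm that it refers to the same polymorph.

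Discrepancies of 10 kJ/mol are common, partly because fixed charges neglect changes in polarization. For much larger ones, check the per-molecule normalization, charges and gas conformers, then consider dispersion-corrected periodic DFT. If you cross-check with OPLS-AA from LigParGen, compare its charges with the tabulated ones, since they can be much stronger and may disorder a urea-like crystal.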